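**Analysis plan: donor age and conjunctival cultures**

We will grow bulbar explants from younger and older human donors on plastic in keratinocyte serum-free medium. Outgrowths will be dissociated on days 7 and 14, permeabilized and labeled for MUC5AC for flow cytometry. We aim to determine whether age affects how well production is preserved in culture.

Positive events arise whenever cells bind enough antibody, regardless of current synthesis. These outgrowths remain stainable at day 14, with transcript undetectable and full-size MUC5AC almost absent from lysates, so gating risks overstating production.

We will therefore immunoblot reduced lysates from both days beside each donor's fresh dispase-isolated cells, using 12 µg per lane on 3–8% Tris-acetate gels. Retention will be the approximately 500 kDa smear per microgram divided by its fresh-cell counterpart. Cytometry will be descriptive, and age groups will be compared on retention.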